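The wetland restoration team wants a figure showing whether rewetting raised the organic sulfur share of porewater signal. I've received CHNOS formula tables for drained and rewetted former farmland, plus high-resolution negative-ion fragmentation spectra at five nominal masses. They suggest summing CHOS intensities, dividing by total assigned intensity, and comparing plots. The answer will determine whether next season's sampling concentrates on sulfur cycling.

That ratio assumes that intensity labeled CHOS belongs to sulfur compounds. Unresolved ions with phosphorus, chlorine or fluorine could be contributing, however clean the peaks look. If their contribution differs between plots, I could plot a sulfur trend that isn't there. Accepting only fragments that fit the tables would never warn me.

Before summing anything, I'll return to the unfiltered tandem spectra and recalibrate them. In each window I'll subtract every observed product mass from every singly charged precursor mass, then look up the results in a broad negative-mode loss list containing P, Cl and F, allowing 0.2 mDa either way. Sulfur losses ought to cluster on CHOS precursors. If those precursors also keep matching foreign-element losses, beyond decoy levels and across tolerances, I'll flag them, widen their formula search and seek isotopic or higher-resolution confirmation.

Then I'll compare plots within those windows, with and without the flagged peaks. This only tests sensitivity, because matches don't tell me how much of a peak belongs to each ion. Five windows cannot supply a correction for the whole spectrum, and the team needs to hear that before planning fieldwork.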